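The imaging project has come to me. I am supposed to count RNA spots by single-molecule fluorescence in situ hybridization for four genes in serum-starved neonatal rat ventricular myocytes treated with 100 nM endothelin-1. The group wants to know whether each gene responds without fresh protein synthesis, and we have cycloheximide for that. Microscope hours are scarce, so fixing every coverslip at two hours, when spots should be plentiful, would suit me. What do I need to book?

I need two fixation times. In these cells, cycloheximide cuts the induction of some transcripts by 20–80% at 1 h, and by 2 h there is no clear difference. Spot counts report the same RNA abundance as a bulk assay, so imaging thousands of cells at 2 h would not recover inhibition that has already faded.

The affected genes may need new protein for full induction, with drug-triggered JNK and p38 signaling lifting them later. Or they may be immediate early genes delayed by side effects of the drug. An early coverslip exposes the discrepancy in either case. My steps are these.

1. I will use an endothelin time course to see when each gene first rises. If that is 1 h, I fix at 1 and 2 h. The later time also catches any gene that rises only then.
2. For each time I will prepare untreated, endothelin-only, cycloheximide-only and combined coverslips, with 20 μM drug added 10 minutes before the stimulus.
3. I will repeat this with three independent preparations and take mean spots per cell for each coverslip.
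4. I will look at drug alone first. If it induces a gene over twofold more strongly than endothelin does, that gene rises without new protein and I class it as immediate early.
5. For the rest, I will calculate percent inhibition at each time the gene is induced as 100 × (endothelin-only − combined) / (endothelin-only − untreated).
6. Below 20% throughout induction means immediate early. Between 20% and 80% means probable second phase, even if the counts match later. Above 80%, with no drug-only effect, means second phase.

I am booking time for 24 coverslips per probe set, and a gene that falls short at 1 h will stay off my immediate early list however good it looks at 2 h.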